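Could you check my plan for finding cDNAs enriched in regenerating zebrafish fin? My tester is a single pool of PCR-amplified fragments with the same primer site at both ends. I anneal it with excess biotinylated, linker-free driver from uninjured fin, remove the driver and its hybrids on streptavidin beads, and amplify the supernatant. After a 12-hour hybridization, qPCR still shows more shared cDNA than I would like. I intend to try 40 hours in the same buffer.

Go ahead with 40 hours in your present buffer.

Long incubations cause trouble when two tester pools carry different adapters and their leftover strands must pair in a second hybridization to become amplifiable. Annealing has nearly stopped by then, so those protocols need a push, such as raising PEG from 5% to 15%. Your tester strands already have primer sites at both ends. Any intact strand that escapes the driver is a PCR template, and there is no second pairing step to restart.

1. Set up matched 12-hour and 40-hour reactions with your usual driver excess, covered with oil to prevent evaporation.
2. Denature and hybridize at your normal temperature.
3. Capture the biotinylated material, using enough beads to bind all the driver.
4. Amplify each supernatant with the fewest cycles that give usable product.
5. Measure a known regeneration transcript and several shared transcripts by qPCR, alongside unsubtracted tester.

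Adopt the longer incubation if it improves the ratio of the regeneration transcript to the shared ones and still amplifies reliably.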